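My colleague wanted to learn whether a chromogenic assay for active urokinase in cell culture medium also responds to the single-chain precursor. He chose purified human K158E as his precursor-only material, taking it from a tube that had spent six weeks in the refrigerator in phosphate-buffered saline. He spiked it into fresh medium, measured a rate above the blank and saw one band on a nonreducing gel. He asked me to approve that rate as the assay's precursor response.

A trace of two-chain urokinase can produce more signal than all the precursor around it. K158E does not exclude that trace, because urokinase apparently cleaves after residue 158 even where plasmin cannot. Weeks at 4 °C may yield a percent or two of active enzyme, whose linked chains stay together on a nonreducing gel. I would ask him to repeat the work as follows.

1. Purify new protein, take a fresh baseline, and store the rest straight after dialysis in phosphate-buffered saline, pH 7.4, plus 10 mM benzamidine. This is the most important change.
2. At each session, concentrate an aliquot if necessary while it is still inhibited. Then remove the benzamidine by size exclusion, since carryover suppresses rates.
3. Measure immediately, initially in buffer, using 100 nM protein and 50 µM S-2444 at 37 °C. Include a blank and a two-chain standard, test the spiked medium in the same sitting, and discard the excess.
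4. Run both gel types every time, as the column cannot remove full-length two-chain enzyme. Reduced bands around 36 and 24 kDa mean activation. Nonreduced bands around 38 and 20 kDa mean nonactivating cleavage at Lys135/Lys136.
5. Compute f = v/[kcat × E × S/(KM + S)] from the blank-corrected rate v, total enzyme E and substrate S. Use the standard's constants, expecting roughly 8.5 per second and 44 µM.
6. Chart f against age and replace protein that drifts upward beyond replicate error. If fresh material matches the blank, quote an upper limit.

To check for a foreign protease, he can purify a catalytic serine-to-alanine mutant identically and keep it beside K158E, both uninhibited. It should stay whole unless contaminated. Tryptic peptides cut after Glu158 would support the proposed site. These checks matter because evidence for mutant activation is sparse and benzamidine's protection over a month is not established.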